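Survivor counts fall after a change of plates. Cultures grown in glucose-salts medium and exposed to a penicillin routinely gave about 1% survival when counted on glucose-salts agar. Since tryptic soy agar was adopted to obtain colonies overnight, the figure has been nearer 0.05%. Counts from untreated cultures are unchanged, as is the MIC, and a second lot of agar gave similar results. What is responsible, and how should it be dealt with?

The likeliest cause is that the rich agar is killing, or failing to recover, penicillin-injured cells. Moving abruptly from glucose-salts to rich medium may drive growth before the wall is repaired, though the mechanism is uncertain. Healthy cells tolerate that shift, which explains the unchanged untreated counts, while the MIC and second lot argue against altered susceptibility or a bad batch.

Confirm it by dividing one treated, washed culture four ways, with untreated controls:

- Plate directly on both agars. A twentyfold gap from the same tube places the loss at recovery.
- Count by most probable number in liquid glucose-salts, since even minimal agar may miss survivors. Three tenfold dilution series are good to about fivefold either way, so use more for smaller gaps.
- Hold cells in drug-free glucose-salts medium, plating on both at 30, 60 and 120 minutes. Tryptic soy counts that rise while minimal counts stay flat indicate repair rather than multiplication.
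- Plate on glucose-salts agar supplemented with casamino acids. A fall here points to the nutrient shift rather than something peculiar to tryptic soy.

Also keep the tryptic soy plates for 48 to 72 hours. Survivors often have long lags, so overnight reading may explain part of the gap.

For routine work, I would return to glucose-salts agar and accept the two-day wait, or use most probable number if it recovers clearly more. If speed is essential, use a liquid recovery step, once shown to match those counts without cell division. Do not pool the two datasets or apply a fixed correction, since the loss may vary with strain and exposure. It can also be much smaller in slow cultures, exaggerating their protection, so validate plates for each condition. Report the recovery medium with every survival figure.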